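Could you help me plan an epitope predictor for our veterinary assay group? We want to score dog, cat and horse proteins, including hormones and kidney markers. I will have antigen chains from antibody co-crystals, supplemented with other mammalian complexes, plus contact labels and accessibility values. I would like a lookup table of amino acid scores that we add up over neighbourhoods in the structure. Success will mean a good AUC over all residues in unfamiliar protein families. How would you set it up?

Above all, build the table without an accessibility filter. Comparing epitopes only with exposed residues seems fair, but on antibody-bound chains it lowers the AUC you intend to report. Expect little damage from a 1% relative accessibility cutoff, a few hundredths from 5%, and approaching a tenth from 10%. A refitted exposure term does not repair all of it. I would anticipate that pattern in your animal proteins, though its size there needs checking.

1. Divide the antigens into folds by homology, keeping orthologues together. Do all fitting inside the training folds.

2. Count amino acids in the epitopes, then in everything else, including the core. Convert both sets of counts to frequencies.

3. Give each amino acid the log of its epitope frequency divided by its background frequency.

4. At each residue, add the values of all residues within about 22 Å, measured between Cα atoms. Let weights drop from 1 at the centre to 0.2 at the limit. Skip sequence smoothing.

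5. Subtract the number of neighbours in the half-sphere towards the side chain, tuning the radius and multiplier. This is worth only about 0.01 AUC, so give it less attention than step 2.

6. Where you can, score the biological assembly and remove other known epitopes from the evaluation negatives. Together these give a modest rise in measured AUC. Keep the single-chain results too, as the advantage over filtering is unsettled for assemblies.

7. Review performance by family. Watch your glycosylated hormones, since this predictor can do worse than chance on some glycoproteins.

If colleagues want a surface-only table, run both versions on identical held-out families, with and without refitted exposure. Unless theirs wins consistently across families, use the table that includes the core.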